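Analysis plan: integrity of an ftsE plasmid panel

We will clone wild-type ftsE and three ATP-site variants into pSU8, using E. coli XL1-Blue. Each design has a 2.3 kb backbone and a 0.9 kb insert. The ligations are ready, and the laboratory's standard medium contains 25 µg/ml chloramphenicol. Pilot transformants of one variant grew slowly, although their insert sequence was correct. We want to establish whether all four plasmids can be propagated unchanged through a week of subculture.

Selection. We will replace the standard dose with about 10 µg/ml chloramphenicol in all plates and broth, beginning at transformation. We will confirm that this suppresses untransformed cells and raise it only as far as needed.

Rationale. XL1-Blue carries IS10 as part of Tn10. When an insert burdens the cell, routine doses of 25 to 40 µg/ml can select plasmids with IS10 about 50 bp before the cat start codon. Its outward-facing promoters probably increase resistance. Because the insert is untouched, firm selection followed by insert sequencing could enrich an altered plasmid and then certify it as correct.

Primary outcome. We will separate backbone from insert with enzymes that do not cut IS10 and size both. A 2.3 kb backbone with the 0.9 kb insert will be scored as unchanged in size. A 3.6 kb backbone with that insert will be scored as a suspected insertion, and both backbone bands together as a mixture. Deletions will be recorded separately.

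Confirmation. Suspect samples will undergo PCR across the cat promoter and sequencing, looking for IS10 flanked by a 9 bp duplication.

Dose check. Evidence on dose is limited, so we will split each verified clone between 10 and 40 µg/ml and dilute 1:1000 daily for six days. Daily minipreps will be compared with the saved starting DNA and a stable control plasmid. Each variant will be judged separately, since one amino acid substitution can make a construct susceptible.

Decisions. Affected cultures will be discarded and restarted from an unaffected clone at the low dose. If insertion recurs, we will consider a verified IS10-free host. Working stocks will be passaged as little as possible and screened before use, because mild selection reduces the risk without removing it.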